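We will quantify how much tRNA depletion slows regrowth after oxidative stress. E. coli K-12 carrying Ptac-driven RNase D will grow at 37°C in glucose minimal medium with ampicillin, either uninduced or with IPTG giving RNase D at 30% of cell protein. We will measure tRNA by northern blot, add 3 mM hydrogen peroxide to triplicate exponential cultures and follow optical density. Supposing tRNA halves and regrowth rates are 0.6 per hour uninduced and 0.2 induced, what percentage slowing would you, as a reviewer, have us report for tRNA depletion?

The arithmetic gives (0.6 − 0.2)/0.6, or 67% slowing, but attributing that figure requires following everything that IPTG sets in motion. Induction first diverts ribosomes and amino acids into making RNase D. The enzyme then occupies 30% of the proteome, displacing ribosomes, metabolic enzymes and potentially peroxide defences. Only after that does it act on tRNA. Optical density records the combined result, and the uninduced culture lacks both the burden and the nuclease activity.

The burden would have to be small relative to a two-thirds slowing to be ignored. In E. coli, growth falls approximately linearly with the fraction of useless protein, extrapolating to zero at roughly half the proteome. A 30% load therefore predicts a slowing of roughly 60%, taking 0.6 per hour to about 0.24 with no specific attack on tRNA. That rough estimate comes from steady growth rather than recovery, but it is large enough to account for almost the entire observation.

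The northern blot does not resolve this. Cellular tRNA content tends to fall along with the rest of the translation machinery under such a load, so even the halving need not be wholly due to RNase D activity. Conversely, molecules trimmed at their 3′ ends may still hybridise despite being unchargeable. The blot therefore cannot say how much of the growth defect comes from lost functional tRNA.

No percentage should be reported for tRNA depletion from this design. The supportable statement is that RNase D overexpression slowed regrowth by 67%, with much or all of that plausibly due to protein burden. Isolating the tRNA contribution needs a catalytically inactive RNase D expressed to the same level, with both strains measured with and without peroxide, preferably at much lower induction. Rescue by extra tRNA would strengthen the attribution.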